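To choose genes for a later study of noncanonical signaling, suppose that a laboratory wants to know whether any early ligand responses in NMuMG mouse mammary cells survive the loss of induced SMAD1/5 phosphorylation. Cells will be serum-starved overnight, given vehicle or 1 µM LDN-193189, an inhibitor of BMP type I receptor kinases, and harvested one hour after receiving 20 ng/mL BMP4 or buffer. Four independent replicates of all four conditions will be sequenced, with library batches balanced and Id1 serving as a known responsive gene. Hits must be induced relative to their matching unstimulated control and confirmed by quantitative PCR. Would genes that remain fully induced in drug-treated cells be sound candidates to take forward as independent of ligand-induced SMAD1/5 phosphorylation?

Everything rests on whether the drug really removes the phosphorylation that this ligand induces. BMP4 signals through BMP type I receptors, chiefly ALK3 and ALK6, with ALK2 sometimes contributing, and these kinases phosphorylate SMAD1/5 directly. LDN-193189 inhibits them in cells at concentrations well below 1 µM, so I expect a thorough block. Id1 is a sensitive direct target, and its failure to rise would show that the block worked. A trace of residual signalling is unlikely to sustain full induction of other genes while leaving Id1 flat.

Drug-treated cells also differ from vehicle-treated cells in ways unrelated to added BMP4. At this dose the compound inhibits some other kinases, and it suppresses any basal BMP signalling. Either could shift starting expression. However, each hit is compared with its matching unstimulated control, so a gene raised by the drug alone will not count as ligand-induced. Having all four conditions also makes it apparent when a large fold change merely reflects a lowered baseline.

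Adding liquid to starved cells can itself trigger immediate early genes, which would look drug-resistant. The buffer controls receive the same disturbance, so that response subtracts out. The one-hour harvest limits secondary signalling through newly made ligands, while four replicates, balanced batches and quantitative PCR make chance or batch-driven hits unlikely to persist.

I also notice that inhibiting the receptor kinase blocks any noncanonical branches that depend on its activity. The list could therefore be short or empty, and a gene that disappears is not necessarily SMAD-dependent. That limits what the screen can find, but it does not weaken the inference about genes that survive, which is the only inference being proposed.

Genes that remain fully induced would, in my judgement, be sound candidates for independence from ligand-induced SMAD1/5 phosphorylation. I am reasonably confident in that reading, and the laboratory should run the experiment as designed and carry its confirmed hits into the later study.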